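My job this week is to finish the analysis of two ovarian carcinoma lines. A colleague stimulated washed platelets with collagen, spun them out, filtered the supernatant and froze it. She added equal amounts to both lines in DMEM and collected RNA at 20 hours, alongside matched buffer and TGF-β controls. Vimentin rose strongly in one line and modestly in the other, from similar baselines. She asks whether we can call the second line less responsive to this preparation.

Could the medium be holding the response down? That is a concern when intact washed platelets go into DMEM. Its calcium, about 1.8 mM, probably allows them to activate before they touch a tumor cell. In that experiment I would titrate EGTA around 2 mM, added just ahead of the platelets, before trusting a small induction.

These wells, though, received filtered supernatant. The platelets were activated deliberately in a tube and then removed, so nothing in the culture could activate too early. A chelator would have no platelets to protect, and it could loosen junctions or detach the cells. I will leave the medium alone.

The ordinary analysis is the right one. I will normalize vimentin to stable reference genes, calculate each line's fold change over its own buffer control, and compare across independent repeats. The baselines are similar, so a high starting level does not explain the smaller rise. The TGF-β wells will show whether the second line is also sluggish toward a defined inducer. If the difference holds, I will report a weaker vimentin response to platelet releasate.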